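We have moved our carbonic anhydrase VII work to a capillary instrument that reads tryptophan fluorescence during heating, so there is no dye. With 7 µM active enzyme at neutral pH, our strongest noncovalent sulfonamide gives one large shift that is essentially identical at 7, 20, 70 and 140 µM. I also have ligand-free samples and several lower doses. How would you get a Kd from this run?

Pin a ligand-depletion fit to the ligand-free and 7 µM melting temperatures, excluding higher doses. Equilibrium predicts a continuing rise, so including your plateau, which may reflect slow dissociation, would exaggerate Kd.

This shortcut needs validating on your system. Weaken binding by rerunning at pH 5, and analyze with unfolding parameters for that buffer. For each run, compute intrinsic Kd as Kd/[(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))], where pKs is the sulfonamide's pKa and pKz is the zinc-bound water's. Values within about twofold support your estimate, while a wider gap leaves it unconfirmed.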